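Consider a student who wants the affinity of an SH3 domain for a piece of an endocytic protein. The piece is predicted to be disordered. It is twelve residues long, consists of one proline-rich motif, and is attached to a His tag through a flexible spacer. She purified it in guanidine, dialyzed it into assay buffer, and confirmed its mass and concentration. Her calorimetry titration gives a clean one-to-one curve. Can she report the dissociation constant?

A hasty verdict that guanidine spoiled her sample would throw away a sound measurement. That worry belongs to fragments with two separated motifs, where local structure may position both for binding and fail to return after denaturation. The stronger motif then keeps binding and hides the other's empty pocket.

But her twelve residues contain just one motif. There is no second contact to position, and an isolated short motif should tolerate denaturation. She should subtract the heats of dilution, fit the usual single-site model, and report the constant with its uncertainty.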